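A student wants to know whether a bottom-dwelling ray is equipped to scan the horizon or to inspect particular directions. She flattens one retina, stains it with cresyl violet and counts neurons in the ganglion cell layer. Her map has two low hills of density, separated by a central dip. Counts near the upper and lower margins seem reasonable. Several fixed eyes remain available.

**1. Why can she not yet conclude that there are two specialised areas?**

Thick vitreous can be hardest to remove from the centre and horizontal meridian. Cells beneath it stain weakly and go uncounted, so one streak can appear divided, with its maximum reduced to perhaps a half or a third. The margins escape, so their counts offer no reassurance. This expectation comes from limited evidence in reef fish and needs checking in her ray.

**2. What observation would separate a real dip from an artefact?**

She should examine the dip, both hills and the margins under the same illumination. A real dip contains strongly coloured cells lying far apart. Washed-out cells mean that the density there is unknown.

**3. What should she do if the middle is pale?**

She should dissect another eye, lift away the vitreous without scraping the cell layer, and reinspect the meridian before staining. A tighter grid on the old slide cannot reveal unstained cells. Two areas become credible when they reappear in clean retinas with uniform staining.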